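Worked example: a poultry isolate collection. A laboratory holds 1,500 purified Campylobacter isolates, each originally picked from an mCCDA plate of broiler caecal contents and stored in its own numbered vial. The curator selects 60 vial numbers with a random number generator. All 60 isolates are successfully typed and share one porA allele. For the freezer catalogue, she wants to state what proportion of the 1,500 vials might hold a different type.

The population in question is the set of vials, and every vial had the same chance of selection. Matching Campylobacter isolates mislead when they are used to describe a caecum or a plate's total growth, because abundant types can be missing from the colonies available for picking. Such questions need deep amplicon sequencing of the sample and of a whole-plate sweep. Here, whatever selection occurred at picking merely determined what entered the collection. It does not stand between the collection and the 60 vials tested.

The ordinary calculation therefore applies. If a fraction p of vials hold other types, the chance of drawing none in n tries is approximately (1 − p)^n. Setting this to 0.05 gives the one-sided 95% upper limit:

p = 1 − 0.05^(1/60) ≈ 0.049.

Sampling without replacement makes this slightly conservative, but with only 4% of the vials tested the difference is small. The curator can record that this allele dominates the collection and that, with 95% confidence, fewer than 5% of vials hold another. No further sequencing is needed.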